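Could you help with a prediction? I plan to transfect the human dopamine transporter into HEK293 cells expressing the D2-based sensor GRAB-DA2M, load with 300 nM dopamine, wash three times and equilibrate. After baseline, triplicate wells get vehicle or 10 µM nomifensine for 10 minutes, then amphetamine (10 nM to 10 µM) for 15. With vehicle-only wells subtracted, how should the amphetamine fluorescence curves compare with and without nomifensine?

I start with where the dopamine goes. The transporter concentrates it in the cytosol during loading, and washing removes most of what the outward-facing sensor can see. Amphetamine then enters as a substrate, promotes reverse transport and competes with reuptake, so fluorescence should rise. HEK293 cells lack dopamine storage vesicles, but a cytosolic pool is enough, and a sensor responding to tens of nanomolar dopamine should detect its release near the membrane.

My main concern is that nomifensine could raise the signal itself by preventing recapture of leaking dopamine. Subtracting vehicle-only wells would leave that rise in the data. To erase or reverse the expected difference, though, passive leak over 25 minutes would have to rival amphetamine-driven efflux. Dopamine is mostly charged and crosses membranes slowly, and nomifensine also blocks escape through the transporter, so I expect a modest offset at most. The pretreatment trace and a nomifensine-only well would show its size.

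Could amphetamine overcome the block? Nomifensine's affinity is roughly tens of nanomolar to 100 nM, so 10 µM should shift the amphetamine curve around a hundredfold or more, pushing most of the response beyond the tested range. I also wonder about direct activation of the sensor, but amphetamine is a very poor D2 ligand and is unlikely to contribute much at these concentrations.

So without nomifensine, I expect a concentration-dependent increase, with little response at 10 nM, a midpoint roughly in the high nanomolar range and flattening towards 10 µM. With nomifensine left in the wells, the curve should be strongly suppressed and nearly flat, perhaps sitting slightly above zero and lifting a little at the highest dose. The gap between the curves at higher doses would reflect transporter-dependent dopamine release.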